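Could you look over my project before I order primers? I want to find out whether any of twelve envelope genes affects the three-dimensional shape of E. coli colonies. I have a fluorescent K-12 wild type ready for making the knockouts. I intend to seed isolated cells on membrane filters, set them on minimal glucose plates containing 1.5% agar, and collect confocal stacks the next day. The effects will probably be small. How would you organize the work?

Delete *fliC* from your fluorescent strain first, and make all twelve knockouts in that derivative. Although your plates are too stiff for swimming, the bacteria live on the filter, where flagella can still move them. The resulting lopsided colonies vary enough to conceal small effects. Without flagellin, they grow into repeatable, symmetric mounds.

1. Make the ΔfliC parent your reference in every batch. Leave the phase-variable adhesins alone, because removing them is unnecessary and may reshape the colony.
2. Deposit dilute, growing cells on 0.45 µm PVDF, and verify by microscopy that they lie singly and far apart.
3. Incubate the filters face up at 37°C on plates of equal volume.
4. Before building the panel, image the original strain beside ΔfliC at 24 hours. Look for circular edges, matching profiles in all directions and agreement between cultures. Do this yourself, as the evidence covers just one strain background, filter and medium.
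5. Compare equally old mutants by slope as well as height and width.

If a gene interests you because it acts through flagella, study it separately in a flagellated strain.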